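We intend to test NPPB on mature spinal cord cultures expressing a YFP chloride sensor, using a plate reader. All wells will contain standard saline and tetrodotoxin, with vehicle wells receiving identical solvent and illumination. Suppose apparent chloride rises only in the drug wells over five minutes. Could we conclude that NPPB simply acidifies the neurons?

Best answer: Many people would worry about bleaching, but your equally illuminated vehicle wells cover that.

The weaker point is assuming that a blocker can move the measured quantity only through its intended target. Anything else it affects enters the result too. In binding assays, a competitor meant to displace a peptide-tagged antibody fragment from its receptor can also reduce binding to nominally receptor-free cells, possibly by disrupting nonspecific contacts.

Your overlooked contributors are the chloride routes left open. If they admit more, you would be reporting real accumulation as acidification.

In hippocampal neurons, blocking a chloride pathway can raise chloride, probably because the cells depolarize. For spinal cultures that is a suspicion, so test it before settling on pH. Add drug and vehicle wells with chloride reduced to about 8 mM by gluconate replacement, and measure NPPB's voltage effect by current clamp in sister cultures. Depolarization, together with a rise that needs external chloride, would support influx.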